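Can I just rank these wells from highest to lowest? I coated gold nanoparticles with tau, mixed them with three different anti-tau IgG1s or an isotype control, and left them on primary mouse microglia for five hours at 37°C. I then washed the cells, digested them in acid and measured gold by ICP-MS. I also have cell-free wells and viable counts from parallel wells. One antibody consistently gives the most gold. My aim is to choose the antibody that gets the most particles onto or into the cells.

Ranking by the biggest signal is standard, and its weakness is that cells sometimes destroy the thing being measured. That matters when you immunostain tau after hours of continuous, low-dose exposure. An IgG1 that recruits Fcγ receptors may reduce staining by promoting lysosomal breakdown, whereas complexes that cannot engage those receptors build up. The strongest signal can then belong to the antibody that clears least.

You measured elemental gold, though. Microglia can digest every bit of the tau coating without changing the number of gold atoms, so that problem does not apply. Go ahead and rank from highest to lowest.

Subtract the matching cell-free value to allow for particles stuck to the plastic, divide by viable cell number, and express the result relative to isotype within each preparation. If your leader stays ahead across independent preparations, choose it.

Call the result cell-associated gold, because it includes both surface-bound and internal particles, which is what you wanted. You don't need lysosomal inhibitors or a score based on signal loss to make this choice.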